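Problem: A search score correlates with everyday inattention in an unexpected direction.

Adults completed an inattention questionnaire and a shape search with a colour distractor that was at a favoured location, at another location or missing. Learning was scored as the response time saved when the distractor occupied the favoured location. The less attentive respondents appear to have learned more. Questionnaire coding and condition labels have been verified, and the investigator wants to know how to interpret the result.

Adjust the correlation for attentional capture, and repeat the analysis without bivariate outliers. Someone who loses a lot of time to distractors has more time to save, so distractibility can pass for superior learning. A handful of extreme respondents can also supply most of the score's apparent reliability.

First, restore the trials with no distractor. From mean correct response times, calculate suppression S as rare-location minus frequent-location, and capture C as rare-location minus distractor-absent. Give each score its own half of the rare-location trials, since a shared mean adds shared noise. Call the questionnaire total Y.

Second, estimate the reliability of all three. Average the half-to-half correlation over thousands of random splits, dividing trials within conditions and the questionnaire by items. Correct it with 2r/(1 + r).

Third, plot odd-trial against even-trial scores, and session against session if possible. Flag people using minimum covariance determinant distances and a cutoff chosen beforehand, such as squared distance above 13.8. Report reliability both ways, because their scores may be genuine.

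Fourth, report the raw and partial correlations with intervals:

r(SY given C) = (rSY − rSC × rCY)/√[(1 − rSC²)(1 − rCY²)].

Noise in C leaves some confounding. If possible, fit all three conditions and Y in a hierarchical model with correlated participant effects, and apply the formula to each posterior draw.

Finally, rerun both correlations without the flagged people. Attribute the association to learning only if it withstands adjustment and exclusion. If adjustment removes it, these data cannot separate learning from distractibility. If reliability is near zero, a null says little, because the expected correlation cannot exceed √(reliability of S × reliability of Y).

The evidence comes mainly from one colour-singleton task with one frequent location, so let your own estimates show how serious each problem is.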